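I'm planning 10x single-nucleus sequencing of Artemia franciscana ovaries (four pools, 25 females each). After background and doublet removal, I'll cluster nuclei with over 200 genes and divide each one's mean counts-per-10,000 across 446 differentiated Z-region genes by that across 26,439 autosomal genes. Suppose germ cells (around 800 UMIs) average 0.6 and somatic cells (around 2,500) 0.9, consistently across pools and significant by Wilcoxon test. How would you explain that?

Single-nucleus sequencing captures a roughly random sample of each nucleus's transcripts. At 800 UMIs most genes read zero, so it is natural to wonder whether a set of 446 genes suffers more than a set of 26,439. But with zeros included in the means, your statistic is simply Z-region counts divided by autosomal counts, scaled by the numbers of genes. The counts-per-10,000 factor cancels, and shallower sampling reduces both totals in the same proportion on average.

The region holds about 1.7% of these genes, so an 800-UMI nucleus should yield roughly 12 Z-region UMIs at a ratio of 0.9, and roughly 8 at 0.6. That makes individual nuclei noisy, but the denominator is large and stable, and averaging over many nuclei recovers the underlying ratio. Low depth will not turn 0.9 into 0.6.

I would therefore explain your result as a real reduction in relative Z-region expression in germ cells, most simply because dosage compensation is weak or absent there. Artemia franciscana females are ZW, so genes in the differentiated region are present in one copy against two for autosomal genes. With comparable output per copy, you would expect about 0.5 without compensation and about 1 with full compensation. The somatic value of 0.9 indicates nearly complete compensation, while 0.6 is about a third lower and close to the single-copy expectation. Agreement across the four pools is your strongest support, since those are the biological replicates.

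Biologically, this would fit the compensating chromatin state being erased or never established in the germline. Partial repression of the Z during meiotic prophase could give a similar average, although 0.6 does not require any silencing. You can report that the differentiated Z region is largely compensated in ovarian somatic cells and expressed at close to the uncompensated level in germ cells.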